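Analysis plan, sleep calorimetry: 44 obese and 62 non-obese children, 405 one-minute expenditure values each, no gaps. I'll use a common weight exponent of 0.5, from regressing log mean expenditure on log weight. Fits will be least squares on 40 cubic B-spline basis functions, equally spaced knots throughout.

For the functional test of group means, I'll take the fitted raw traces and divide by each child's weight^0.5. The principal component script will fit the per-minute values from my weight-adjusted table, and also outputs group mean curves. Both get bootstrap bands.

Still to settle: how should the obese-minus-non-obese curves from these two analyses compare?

The only apparent difference between these routes is whether I divide by weight before or after fitting, so I want to check what each step does to a trace besides its intended job.

Dividing by the square root of weight rescales both signal and noise, but by one constant across all 405 minutes for a given child. Least-squares spline fitting removes fast fluctuations, but with the same time points, knots and 40 basis functions, it applies the same linear operation to every trace. Scaling the input therefore scales the fitted curve by exactly that constant. For order to matter, I would need something like a time-varying divisor, a fixed outlier threshold or smoothing settings that differed between routes. I have none of those, and no gaps to fill. Averaging comes after each child's adjustment in both routes, so it adds no discrepancy either.

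Could the principal component step alter the means? It could if I rebuilt them from a few retained components, but ordinary group means come straight from the fitted curves and involve no truncation. Rounding in my adjusted table should be negligible.

I therefore expect the two obese-minus-non-obese curves to be identical at every minute, to numerical precision. The bootstrap bands will also match if I use the same resampled children and band definition, and will differ slightly with independent draws. Agreement checks my code but is not independent confirmation of a group difference, and a visible gap between the curves would send me looking for mismatched weights, labels or settings.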